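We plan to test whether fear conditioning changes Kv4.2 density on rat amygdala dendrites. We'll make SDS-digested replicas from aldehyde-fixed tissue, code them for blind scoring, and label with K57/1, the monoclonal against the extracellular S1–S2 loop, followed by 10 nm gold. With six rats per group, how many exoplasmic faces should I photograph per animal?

Observer bias would be the usual concern, but your coding takes care of it. Before choosing a number, notice that your sampling surface seems to rest on the immunogen alone. An immunogen tells you what an antibody was raised against, which may not predict where it binds in processed tissue. If the prediction fails, more photographs just measure background more precisely.

Here that could leave both groups nearly blank, and you would conclude that conditioning does nothing.

In fixed rodent amygdala, K57/1 specifically labels the cytoplasmic side, which is the protoplasmic face (P-face) of a replica. Nobody knows why, and the evidence is qualitative, though different methods agree. Start with a pilot in which you inspect both faces, alongside a C-terminal Kv4.2 antibody and identically processed wild-type and knockout mouse tissue. The P-face label should match between antibodies and vanish in the knockout. If so, count P-faces, and use their variation within and between rats to set your sample size.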